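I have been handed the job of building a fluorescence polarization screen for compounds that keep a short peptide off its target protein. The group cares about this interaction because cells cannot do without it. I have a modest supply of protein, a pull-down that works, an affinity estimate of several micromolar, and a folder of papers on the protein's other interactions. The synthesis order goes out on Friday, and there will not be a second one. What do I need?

My instinct is to label our peptide, but being essential does not make it a good tracer. It would stay mostly free unless I added enough protein to make inhibitors look weaker, and the dye might make it insoluble.

What I need is a good reporter for the site. I will search that folder for partners with shared key residues, interchangeable motifs, or sensitivity to the same interface mutations. If one binds more tightly and seems likely to stay soluble, it gets the dye, with its proven boundaries intact. Ours gets ordered unlabeled. If there is no competitor, I will label ours after all.

On delivery I will check solubility, measure the tracer's Kd, and set protein to Kd plus half the tracer concentration, which binds half the tracer. Then I will titrate our peptide to about twenty times its expected inhibition constant. Polarization must fall sigmoidally toward the free-tracer value before I trust the substitute.

Hits still go through our pull-down, and I could miss compounds that block only our peptide.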